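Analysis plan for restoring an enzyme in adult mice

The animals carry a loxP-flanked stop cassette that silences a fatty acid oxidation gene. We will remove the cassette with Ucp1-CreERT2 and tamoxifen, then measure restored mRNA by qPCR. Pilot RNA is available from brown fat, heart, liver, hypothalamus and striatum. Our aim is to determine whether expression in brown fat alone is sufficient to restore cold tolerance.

The final PCR panel will be chosen after imaging a reporter cross. A panel based on physiological relevance could omit a small site of restored expression, however many organs it included. In particular, this driver can act in a small fraction of choroid plexus cells without altering target mRNA in hypothalamus, striatum or peripheral organs.

Driver mice carrying Rosa26-tdTomato will match the rescue cohort in age, tamoxifen schedule and housing temperature. Cre-negative animals will define background, and uninduced carriers will define leakiness. We will screen organs by fluorescence stereomicroscopy and examine sections, including intact ventricular plexus.

Each positive structure will be dissected separately and tested for cassette excision, because the reporter may recombine more easily. White fat will be retested after cold exposure. If restoration elsewhere could explain the rescue, we will require confirmation by local Cre delivery to brown fat.

Our report will name the choroid plexus and state what we found there. Existing evidence is only qualitative and limited, so we will not presume that the enzyme returns at that site.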